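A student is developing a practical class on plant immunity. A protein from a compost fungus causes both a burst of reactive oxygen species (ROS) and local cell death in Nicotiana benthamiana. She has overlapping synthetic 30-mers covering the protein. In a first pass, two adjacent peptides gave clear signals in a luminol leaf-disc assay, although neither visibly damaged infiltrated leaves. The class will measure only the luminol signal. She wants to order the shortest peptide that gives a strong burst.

Question 1. Does the lack of leaf damage make synthetic peptides unsuitable for her purpose?

Answer. It does not. The difficulty with free peptides arises when cell death is being mapped. A segment can trigger ROS yet fail to kill as a peptide, while killing as a purified fusion to His-tagged maltose-binding protein. That behavior is known from one elicitor family, and comparing the two formats reveals whether it applies to another. Her class measures only ROS, however, and her peptides already produce it. She should carry on with ordinary peptide mapping.

Question 2. How should she find the shortest useful peptide?

Answer. First, she confirms the screen with every 30-mer at 1 µM, including buffer and the whole protein as controls. Second, she retests negatives at 10 µM to catch weak activity. Third, she orders the region shared by the active peptides and checks that it works, restoring flanking residues if necessary. Fourth, she trims each end stepwise. Fifth, she runs dilution series and compares the concentrations giving half-maximal responses, because a single high dose can hide a loss of potency. She chooses the shortest peptide that retains about the potency of its parent and confirms it on independent batches of plants. Finally, she can check specificity by replacing residues with alanine one at a time. An inactive variant would also give the class a good negative control.

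Question 3. What can her handout say about the result?

Answer. It can identify the segment as the minimum for a strong ROS burst in Nicotiana benthamiana leaf discs, tested as a free peptide at the stated concentration. Shorter peptides that repeatedly resemble buffer can be described as inactive for ROS at the doses tried. The handout should make no claim about which residues cause cell death, since that response can have different boundaries and she has not mapped it.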